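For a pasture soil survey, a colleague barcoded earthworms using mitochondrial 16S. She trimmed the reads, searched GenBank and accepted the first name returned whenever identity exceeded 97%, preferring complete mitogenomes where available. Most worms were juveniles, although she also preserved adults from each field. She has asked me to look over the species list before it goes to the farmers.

Most reviewers would first tighten the cutoff to 99% or 100%. That removes weak matches but keeps every perfect match to a wrongly named record. Preferring mitogenomes is no safeguard either: the tick mitogenome JN248424.2 bears the name *Ixodes ricinus*, while its 16S region matches *I. acuminatus*.

I would ask her to examine the records that supplied her names. She should list the local pasture worms and their synonyms, then assemble several independently identified 16S sequences per species. Where there are none, she should key and sequence adults, since an unrepresented species cannot challenge a false hit.

She should then align only the amplified stretch of references and queries and estimate a maximum-likelihood tree with bootstrap support. A reference that falls away from its namesakes should be suspended, and its matches searched again. COI and adult anatomy should agree before a name becomes final.

The tick record cannot tell us how often this affects worms, and earthworms do contain deeply divergent real lineages. Unresolved specimens should therefore be kept and listed provisionally.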